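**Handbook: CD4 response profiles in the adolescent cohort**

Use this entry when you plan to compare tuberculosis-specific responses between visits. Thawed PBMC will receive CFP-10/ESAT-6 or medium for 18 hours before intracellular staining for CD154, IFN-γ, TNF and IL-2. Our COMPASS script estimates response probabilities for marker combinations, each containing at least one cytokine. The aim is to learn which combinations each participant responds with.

1. **Keep CD154 in the panel.** The concern with this marker arises when its background-subtracted signal alone defines sensitisation. That signal is present in over half of South African adolescents before interferon-gamma release assay (IGRA) conversion. Labs' results vary, so such use requires a check in local IGRA-negative and IGRA-positive donors. Here, every scored subset also expresses a cytokine.
2. **Gate all four markers within live CD4 T cells.** Use identical gates for a participant's two wells so that their counts are comparable.
3. **Export raw combination counts and CD4 totals for both wells.** COMPASS models the response against background, so it needs unsubtracted data.
4. **Run the script with its usual subsets.** Analysed this way, CD154 with cytokines is informative. Probabilities are very low for most participants before conversion and consistently high in those who remain IGRA-positive.
5. **Compare visits as planned.** The origin of CD154-only staining has no bearing on these profiles, so report them with the CD154 co-expressing subsets included.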